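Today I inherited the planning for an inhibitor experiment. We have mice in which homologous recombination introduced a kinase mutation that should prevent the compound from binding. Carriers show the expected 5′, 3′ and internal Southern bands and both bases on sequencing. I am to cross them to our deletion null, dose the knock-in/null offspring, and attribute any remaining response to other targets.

Southern fragments reveal nothing about structure beyond their restriction sites. A larger tandem duplication could therefore have kept a normal kinase copy beside the mutant, with the carriers' untargeted chromosome hiding it on both blot and trace. Inhibition of that normal kinase would then look like an off-target effect.

Before dosing, I will blot and sequence the knock-in/null offspring, making sure the deletion removes the assayed region. If the normal band and base vanish, I can proceed. If they persist, I must characterise the allele and its products first.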